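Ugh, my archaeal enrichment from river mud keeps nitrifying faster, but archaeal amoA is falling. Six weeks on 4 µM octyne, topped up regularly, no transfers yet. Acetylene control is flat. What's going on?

My best bet is that bacteria are taking over despite the octyne. In sediment, 4 µM can leave them active enough to multiply even with regular top-ups, and six weeks gives them plenty of time. The flat acetylene control points to real ammonia monooxygenase activity, but doesn't show that octyne worked.

In order of likelihood, I'd consider these:

1. Ordinary ammonia-oxidizing bacteria are only partly inhibited. The cause is uncertain: mud and stoppers may absorb octyne, degraders may build up, or your strains may be less sensitive. Check the headspace by GC just before a top-up if you can, and transfer to fresh medium to dilute the mud.
2. Comammox Nitrospira are growing. They are common in river sediment, their octyne response is less well established, and standard bacterial amoA primers miss them. Antibiotics are the better way to select against them.
3. Archaea are growing but you aren't counting them, because they are on the glass, your primers miss them, or the extracts inhibit PCR. Sample the wall and settled solids, rerun extracts diluted tenfold, and compare with archaeal 16S.

The quickest check is qPCR for betaproteobacterial and comammox amoA on your existing early and late DNA. A clear rise in either shows who is escaping inhibition. Alongside it, split some culture into fresh bottles with no inhibitor, fresh 4 µM octyne, 100 µM allylthiourea or acetylene, and follow nitrite plus nitrate for 24 to 48 hours. If fresh octyne stops activity, you were losing the dose. If allylthiourea stops it but octyne doesn't, suspect partly inhibited ordinary bacteria or comammox, which the qPCR will separate. If activity largely survives both, look for uncounted archaea. Should the results disagree, sequence 16S amplicons.

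I wouldn't wait to transfer. Put 10% into fresh mineral medium with 0.2 to 0.5 mM ammonium, in parallel lines with and without streptomycin at 50 mg/L, and keep them dark and unshaken. Add catalase or about 0.1 mM pyruvate, since many archaea suffer from peroxide once their bacterial partners go. Keep the original as a backup, and if bacteria persist, try 0.45 µm filtration or dilution to extinction.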